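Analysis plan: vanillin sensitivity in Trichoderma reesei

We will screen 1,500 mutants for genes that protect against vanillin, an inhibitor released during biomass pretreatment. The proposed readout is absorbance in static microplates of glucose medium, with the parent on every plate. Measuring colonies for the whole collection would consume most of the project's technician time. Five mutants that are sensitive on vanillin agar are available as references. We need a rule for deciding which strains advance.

**Rationale.** In Neurospora crassa, a deletion can be distinctly furfural-sensitive on agar while appearing normal in static liquid. The same furfural dose also stalls wild type much longer on agar. A similar mismatch could occur with our fungus and inhibitor, and we will check for it before allowing absorbance to exclude strains. If agar were cheap, we would simply add it throughout. Its cost justifies a pilot.

**1. Set doses.** We will expose the parent to a vanillin series in each format, choose a provisional screening dose, and identify liquid and agar doses that inhibit it equally.

**2. Run the references.** The parent and all five sensitive mutants will be grown in triplicate in both formats, untreated, at the screening dose and at the equally inhibitory doses. These mutants are the essential part of the pilot. Agreement between formats among normal strains would tell us little about lost hits.

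**3. Measure separately.** Liquid curves, corrected with blanks containing matching vanillin, will supply lag and final growth. Colonies will be followed for several days, until extension after recovery can be measured. Each strain's treated rate will be divided by its untreated rate and compared with the parent's ratio. Germinated conidia will be counted separately, with and without vanillin.

**4. Choose the format.** A liquid dose will qualify only if it reproducibly distinguishes all five references from the parent. Four of five will count as failure.

**5. Confirm hits.** Strains differing reproducibly on any measure will advance. Once a disrupted gene is identified, we will restore it and repeat the assay that detected the difference.

**Decision.** If a liquid dose qualifies, we will screen in microplates at that dose, with agar spot checks of apparently normal strains. Otherwise, we will screen in both formats, in batches if necessary, and exclude only strains that are normal on every measure.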